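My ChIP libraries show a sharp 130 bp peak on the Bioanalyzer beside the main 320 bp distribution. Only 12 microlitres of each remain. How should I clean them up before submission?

That peak is almost certainly adapter dimer, and I'd remove it with a 0.8x cleanup using AMPure XP or equivalent beads. It is worth doing because dimers cluster more efficiently than your library and take a disproportionate share of reads. Try your least precious library first, and keep every supernatant until you've seen the new traces.

Bring each library to 50 µl with 10 mM Tris, pH 8, since small pipetting errors would shift the bead ratio at 12 µl. Add 40 µl of well-resuspended, room-temperature beads, mix thoroughly and leave for five minutes. Let the liquid clear on the magnet, remove it, and wash twice with 200 µl of fresh 80% ethanol. Remove the last drops and air dry for about two minutes, stopping before the pellet cracks. Resuspend in 17 µl of Tris, wait five minutes, return to the magnet and collect 15 µl.

Use 1 µl for Qubit and 1 µl for a High Sensitivity chip. Expect to lose roughly 20 to 30% of the real library, and aim for dimer below about 1% by molarity, or your facility's limit. If a clear peak remains, repeat the cleanup. Use 0.9x if yield is marginal or much of the library lies below 250 bp, and treat IPs and inputs alike.

If the libraries are already near the minimum concentration and have similar dimer levels, pool them by the molarity of the main peak and clean the pool, which lets you elute at a higher concentration. For dimer that survives two rounds, cut roughly 200 to 600 bp from a gel, accepting greater losses. Reamplify for three or four cycles only if you end up short, and only after removing the dimer, which amplifies preferentially. Follow that with another bead cleanup.

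For the next prep, dilute the adapter to suit your input, typically 10 to 25 fold for a few nanograms or less.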